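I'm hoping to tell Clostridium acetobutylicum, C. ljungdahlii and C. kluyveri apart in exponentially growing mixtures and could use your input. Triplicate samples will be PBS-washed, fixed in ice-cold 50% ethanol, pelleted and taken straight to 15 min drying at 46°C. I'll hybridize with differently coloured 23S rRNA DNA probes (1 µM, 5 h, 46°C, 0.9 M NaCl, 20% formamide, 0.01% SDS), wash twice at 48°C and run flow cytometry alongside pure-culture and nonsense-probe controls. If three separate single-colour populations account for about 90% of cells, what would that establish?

My first thought is about the missing graded ethanol series, since dehydration is sometimes credited with helping to draw probe into cells. But these cells have already had their membranes permeabilised by 50% ethanol, and they are still being dried. A short oligonucleotide at 1 µM then has five hours to diffuse in, far longer than any brief influx on rehydration would last. Exponentially growing cells also offer plenty of ribosomes. To matter, poor entry would have to leave many cells indistinguishable from the nonsense-probe control, and about 90% falling into distinct labelled populations would show that it hadn't.

Next I wonder whether three colours really mean three species. Related clostridia share much of their rRNA sequence, so cross-hybridization at 20% formamide is possible. However, substantial cross-binding would tend to give double-coloured cells, and it would show up directly when each pure culture receives the full probe mixture. If each lights up only in its own channel, I see no reason to doubt the assignments.

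That leaves the remaining 10%. Dim cells, debris and aggregates could all contribute, and they need not be spread evenly among species. This would hardly affect the ability to distinguish the three, though it could matter for the abundance of a rare member. I would compare the labelled fractions of the pure cultures before quoting exact proportions, and I wouldn't take double-coloured events as evidence of cell fusion without imaging them.

With the controls behaving as expected, I would conclude that the protocol distinguishes all three species in exponentially growing mixtures and assigns about nine in ten cells to one of them, with no separate dehydration series needed. The gate counts give the approximate composition of the labelled population. They would not establish viability, or equally good performance in stationary or sporulating cultures.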